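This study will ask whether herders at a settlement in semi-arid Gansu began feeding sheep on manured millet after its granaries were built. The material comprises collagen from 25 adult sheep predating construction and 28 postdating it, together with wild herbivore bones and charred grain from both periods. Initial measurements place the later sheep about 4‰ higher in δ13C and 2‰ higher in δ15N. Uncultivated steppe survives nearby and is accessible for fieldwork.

The primary outcome will be the nitrogen increase left after allowing for wild forage. A direct comparison of periods could overstate manuring, because wild C4 herbs can have higher δ15N than the C3 herbs growing among them.

We will calculate R = observed δ15N increase − D × (later f − earlier f). Here f is the C4 fraction estimated from δ13C, converted to a share of dietary nitrogen if forage concentrations differ. D is the C4 minus C3 difference in δ15N within unmanured steppe plots, weighted towards the species sheep eat. Pending those measurements, we will adopt the regional working value of 2.3‰, with sensitivity runs at 1–5‰, zero and −1‰. The interval for R will incorporate uncertainty in D, f and both period means.

An interval spanning zero will be reported as compatible with wild grazing, without ruling out fodder. A wholly positive interval will admit manuring, alongside aridity, dung-enriched pasture and physiology.

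Because the offset rests on limited modern evidence and laboratories differ, we will check it against the wild herbivores' slope of δ15N on f, and test the grain for enrichment.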